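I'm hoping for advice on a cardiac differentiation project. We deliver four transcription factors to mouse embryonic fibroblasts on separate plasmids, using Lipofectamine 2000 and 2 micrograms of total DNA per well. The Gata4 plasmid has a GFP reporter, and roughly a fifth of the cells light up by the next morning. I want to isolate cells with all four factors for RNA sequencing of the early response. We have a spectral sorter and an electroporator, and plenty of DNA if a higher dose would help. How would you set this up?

The biggest improvement will come from making all four factors visible. Sorting on GFP would give you an RNA profile averaged over different factor combinations. Lipid delivery can load a cell with thousands of plasmids without their being expressed. As a planning figure, only a third of expressing cells may show all four, compared with about half for three plasmids.

Start by recloning so that each factor has a spectrally distinct reporter, clear of any other fluorescence you need to read. Choose bright ones, as sharing a lipofection can cut each signal by about half, and weak signals make complete cells look incomplete. If four colors prove awkward, pair the factors on two plasmids with a reporter each.

Next, prepare the controls. You need four single-plasmid wells for unmixing and four wells that each leave out one plasmid. Place each reporter's cutoff using the well that lacks it.

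Then run a small pilot with 0.5 micrograms of each plasmid and with 2 micrograms of each. Among live singlets, record the fraction above any cutoff and the fraction above all four. Choose the dose by four-color yield, geometric mean intensity and toxicity. I would expect the extra DNA to stress your cells without making more of them complete. I would not assume electroporation solves this either. It tends to preserve brightness, but can leave an even smaller share expressing everything.

For the real run, divide the cell number your library preparation needs by the four-color fraction, add a margin for losses, and sort only cells passing all four cutoffs. Reanalyze an aliquot for purity. Keep partial and negative cells as well, and compare target gene induction across the groups. Plasmid qPCR on whole cells would only confirm delivery.

My expectations come from unoptimized work in one cell line, so they may not transfer to fibroblasts. Trust your pilot's numbers over mine.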